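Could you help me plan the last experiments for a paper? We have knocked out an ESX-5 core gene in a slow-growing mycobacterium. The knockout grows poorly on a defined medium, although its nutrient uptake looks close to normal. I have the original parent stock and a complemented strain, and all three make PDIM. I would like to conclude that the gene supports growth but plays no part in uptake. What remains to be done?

Test the outer membrane of all three stocks with ampicillin before drawing either conclusion. ESX-5 core genes are normally essential, but leaky cells can do without them, so your isolation favoured envelope defects. A leak could hide an uptake problem, and finding PDIM excludes only one cause. Evidence for other causes is thin, and their frequency is unknown, so check your own stocks directly.

1. Grow the exact parent, knockout and complemented strain together to an OD600 of 1.0. Include a PDIM-deficient or MspA-expressing leaky control if possible. If you permeabilized the knockout deliberately, use an equally permeabilized parent.
2. Dilute each culture tenfold into 0.5% agar at 37°C and pour 10 ml onto each 7H10 plate, in at least triplicate.
3. Apply a disc with 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. These are M. marinum doses, so in another species confirm that they separate the parent from the leaky control.
4. Incubate until the lawns are continuous, then calculate inhibition areas as π × (diameter/2)². There is no established cutoff, so use replicate scatter and the control as your scale.

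The complemented strain matters most, because it regains the gene while keeping the knockout's background. If it and the knockout are both hypersensitive, verify that PE_PGRS secretion has returned. If so, a secondary defect is likely. Claim only phenotypes reversed by complementation, restrict them to that background, and leave the role in uptake open.

If both resemble the parent, they pass, although other mutations remain possible. Confirm that the gene is truly inactive, since survival is then unexpected. If only the knockout is hypersensitive, the gene itself is implicated, which would be surprising.

Finally, corroborate borderline zones with ethidium bromide uptake, because slow growth or altered peptidoglycan can also affect sensitivity.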